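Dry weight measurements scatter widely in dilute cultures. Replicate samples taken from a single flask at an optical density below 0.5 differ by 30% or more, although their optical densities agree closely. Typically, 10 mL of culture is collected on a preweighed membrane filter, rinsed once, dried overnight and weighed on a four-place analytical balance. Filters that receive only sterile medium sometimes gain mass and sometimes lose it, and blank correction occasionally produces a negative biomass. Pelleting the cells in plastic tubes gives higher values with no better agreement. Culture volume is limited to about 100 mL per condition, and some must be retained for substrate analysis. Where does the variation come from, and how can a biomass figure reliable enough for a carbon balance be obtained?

The variation comes mainly from weighing too little biomass. At an OD below 0.5, 10 mL contains roughly 2 mg of dry cells or less. Moisture, static and loss of extractable material can shift a filter's mass by several tenths of a milligram, which explains both the scatter and the negative values. Plastic tubes have equally unstable tares and retain medium salts, which inflate the result.

The best solution is to calibrate OD against dry weight in separate, larger cultures, then calculate experimental biomass from OD.

1. Grow 1 to 2 L of the same strain in the same medium, and harvest at three or four densities within the relevant growth phase. Read OD on one instrument, diluting into its linear range.
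2. Prewash the filters, dry them to constant mass, cool them in a desiccator and weigh them. A pore size of 0.2 µm suits bacteria, and 0.45 µm suits yeast.
3. Collect 10 to 20 mg of dry cells per filter, in triplicate. This requires about 100 mL at OD 0.5. Concentrate by centrifugation first if the filters clog.
4. Rinse twice, quickly, with 10 mL of water. Treat three medium blanks identically.
5. Dry to constant mass at 80 to 105 °C, as the membrane allows. Cool for a fixed time and discharge static before weighing. Blanks should agree within about 0.2 mg.
6. Plot dry weight against OD, aiming for replicates within 5%. Recalibrate for conditions that alter cell size or storage compounds.

If larger cultures are impossible, filter 80 to 90 mL at the endpoint and use a five-place balance. Filtrate collected before rinsing still serves for substrate analysis.

Alternatively, measure total organic carbon in washed cells, using an analyser that handles suspensions. This gives biomass carbon directly from about 10 mL and avoids assuming that the cells are roughly 48% carbon.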